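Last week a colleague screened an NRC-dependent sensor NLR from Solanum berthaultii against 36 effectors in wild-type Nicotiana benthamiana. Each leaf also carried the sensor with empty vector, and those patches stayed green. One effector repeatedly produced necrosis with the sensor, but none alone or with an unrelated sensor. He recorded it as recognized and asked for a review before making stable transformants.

A hasty call could mistake helper activation for recognition if the foreign sensor triggered N. benthamiana's NRCs by itself. That problem can survive a weaker promoter, and calls for nrc2/3/4 plants given sensor, effector and a donor NRC shown to stay quiet. Here, however, the sensor with empty vector left the tissue green, so the resident helpers are suitable and replacing them is unnecessary. Death required both this sensor and this effector, and his reading stands. He should proceed to stable transformants and infect them to learn whether recognition confers resistance.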